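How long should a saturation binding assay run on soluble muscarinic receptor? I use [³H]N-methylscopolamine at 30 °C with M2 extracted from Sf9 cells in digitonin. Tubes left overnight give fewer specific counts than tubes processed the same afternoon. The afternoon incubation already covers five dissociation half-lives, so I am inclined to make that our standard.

Use about 15 hours. Binding in this preparation overshoots, cresting near 20 minutes and then falling to a plateau that lasts from 9 to 21 hours. The likely reason is a slow shift of sites to lower affinity, which the dissociation half-life does not reveal. Your afternoon counts therefore exaggerate affinity, capacity, or both.

To check, measure binding at 20 minutes and at 3, 9, 15, and 21 hours, below, near, and above the Kd of roughly 10 nM. A steady, nonzero finish favors redistribution, while continuing loss suggests inactivation.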